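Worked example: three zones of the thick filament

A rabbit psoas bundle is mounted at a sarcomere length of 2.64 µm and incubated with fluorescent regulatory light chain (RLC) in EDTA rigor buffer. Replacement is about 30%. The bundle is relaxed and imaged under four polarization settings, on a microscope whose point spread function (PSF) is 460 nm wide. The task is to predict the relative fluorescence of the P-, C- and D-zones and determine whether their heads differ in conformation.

The usual first answer is that all three zones glow equally per head, since they contain the same myosin. This overlooks how the label arrived. With 1.1 µm thin filaments, overlap started 1.32 − 1.1 = 0.22 µm from the M-line. The C- and D-zones were buried in crowded lattice, which seems to impede exchange more than cross-bridge strain assists it. The better prediction is a brighter P-zone, just as exchanged troponin C is brighter in the I-band. At this resolution, the paired P-zones merge into one peak.

Published observations disagree, and blur also darkens the tips, so test the prediction. Fit total intensity twice, once with uniform density and once with three densities ρ, including the PSF and an initial 10% nonspecific component.

For conformation, reduce the polarized images to P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and filament. Adjust three zonal values until the convolution ratio [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ] matches the observed profile. A P2 difference that persists under both density models supports a structural difference, whereas extra brightness does not.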